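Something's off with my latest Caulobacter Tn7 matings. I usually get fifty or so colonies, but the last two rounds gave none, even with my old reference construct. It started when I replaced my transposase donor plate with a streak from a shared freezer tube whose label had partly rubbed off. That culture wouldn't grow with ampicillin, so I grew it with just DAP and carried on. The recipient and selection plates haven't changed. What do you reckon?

Your new streak almost certainly lacks the transposase plasmid, and may be the wrong strain altogether. The usual helpers confer ampicillin resistance, and without transposase even your reference construct won't integrate.

- Streak a clearly labelled stock on LB with 100 µg/ml ampicillin and 0.3 mM DAP. If there isn't one, transform verified helper plasmid into your DAP-requiring donor strain.
- Confirm the plasmid by digest or PCR for a transposase gene, since Tn7 delivery plasmids often carry ampicillin resistance too.
- Repeat the mating with your reference construct alongside. Getting your usual fifty or so colonies settles it.

If a trusted stock won't grow either, remake the ampicillin medium and check that it contains DAP. Freeze your own stock of the working donor, and flag the shared tube.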